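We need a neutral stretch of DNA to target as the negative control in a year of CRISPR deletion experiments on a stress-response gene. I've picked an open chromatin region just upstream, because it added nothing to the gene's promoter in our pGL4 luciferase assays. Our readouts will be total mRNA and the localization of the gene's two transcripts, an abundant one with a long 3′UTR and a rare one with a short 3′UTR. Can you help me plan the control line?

First establish that the region is neutral, because every later comparison depends on it. pGL4 ends in the SV40 late poly(A) site, which processes almost all transcripts. Your result therefore leaves open whether the region promotes cleavage at the gene's apparently weak proximal site. If it does, your control deletion could alter the very isoforms you intend to track. This is documented for very few enhancers, but you can check it directly.

Keep your promoter-only plasmid as A and your region-containing plasmid as B. Derive C and D from them, respectively, by exchanging the entire SV40 site for about 100 base pairs around the proximal site. Transfect equal molar amounts and normalize. Calculate (D/B)/(C/A) for processing and D/C for net output. If both clearly exceed one, choose another control region.

Otherwise, make a pilot deletion and compare it with parental cells, both unstressed and stressed. Measure the ratio of long-isoform to total mRNA, since a steady total can conceal a switch. Adopt the line only if both the ratio and the total hold steady.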